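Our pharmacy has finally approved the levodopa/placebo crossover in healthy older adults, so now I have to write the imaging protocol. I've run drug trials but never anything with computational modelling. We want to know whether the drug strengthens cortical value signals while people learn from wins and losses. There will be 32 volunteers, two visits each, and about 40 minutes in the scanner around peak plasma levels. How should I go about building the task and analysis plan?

Build it around one preregistered test, the levodopa minus placebo difference in how steeply ventromedial prefrontal activity rises with chosen value. With 32 people you have 80% power for about d = 0.5.

Use two-option learning with separate gain and loss pairs, 75/25 probabilities, and three ten-minute runs of about 45 trials. That leaves time after each choice, before feedback, for people to rate the chance they picked the better symbol, from 50 to 100%. Introduce new symbols each run and jitter 2 to 5 seconds before feedback. Pilot in older adults, practise before dosing, and counterbalance drug order and stimulus sets. Start around 45 to 60 minutes after dosing, standardising meals because protein competes with absorption. Tilt slices about 30 degrees and collect field maps to limit frontal artefacts.

Fit a hierarchical Q-learning model with gain and loss learning rates and a choice temperature; hBayesDM is a good starting point. Have a modeller confirm on simulated data that parameters are recoverable. For imaging, generate values using one parameter set across both visits, since otherwise a changed regressor can masquerade as a changed brain response. Model value at choice, cursor movement at rating and prediction error at feedback, using independently defined regions.

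Include response time and rated confidence, because this region also tracks confidence and the drug could raise the signal through that alone. Performance is a poor substitute, as people tend to feel surer about gains than losses at equal accuracy. Z-score value and confidence across gain and loss trials together, and enter both without orthogonalising. The two overlap and may both contribute, so check their correlation, report the drug effect with and without confidence, and call it specific to value only if it survives. Make gains versus losses and striatal prediction errors secondary. Record nausea, blood pressure and treatment guesses, and add a brief visual task to check for nonspecific vascular effects.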